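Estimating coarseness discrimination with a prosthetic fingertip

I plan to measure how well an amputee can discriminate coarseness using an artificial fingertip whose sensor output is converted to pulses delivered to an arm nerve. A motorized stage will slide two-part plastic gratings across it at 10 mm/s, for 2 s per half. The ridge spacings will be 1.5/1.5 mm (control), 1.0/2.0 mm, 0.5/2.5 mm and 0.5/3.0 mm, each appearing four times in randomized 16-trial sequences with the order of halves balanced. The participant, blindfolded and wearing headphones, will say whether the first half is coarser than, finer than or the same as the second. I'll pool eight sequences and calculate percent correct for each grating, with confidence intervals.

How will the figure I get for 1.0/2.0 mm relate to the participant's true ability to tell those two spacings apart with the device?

Let's begin with what we are borrowing. Grating tests were developed on natural skin, where many receptors report a spatial pattern along with vibration. Our device may deliver mainly timing. At 10 mm/s, the 1.0 and 2.0 mm spacings give 10 and 5 ridges per second, so the participant could be judging rhythm or pulse count. Does that invalidate the test? It would limit claims about natural roughness or performance at other speeds, but those pulses are how this device conveys spacing. The test needs a repeatable stimulus that varies with spacing, and the motorized stage provides that, with 10 or 20 ridges per half.

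Next, could something besides the nerve signal give away the answer? The blindfold and headphones cover sight and sound, speed and duration are identical, and balanced order prevents a fixed preference or steady adaptation from consistently favouring the correct answer. Mechanical vibration would have to reach the participant's body to help, which is unlikely with a fingertip mounted on a separate stage.

We should also consider the "same" option, since a cautious participant might use it for a faint difference and lower the score. That matters mainly near threshold. If the device transmits the ridges, a twofold change in rhythm should be fairly distinct, so I would expect a small effect. We can check by seeing whether errors are "same" answers or reversals, alongside responses to the 1.5/1.5 mm control.

Our figure should therefore be a fair estimate of the participant's ability to distinguish those spacings with this device at this speed, without substantial bias in either direction. It rests on 32 trials, so a score near 80% would have a 95% interval of roughly 14 percentage points either way. Uniform guessing among the three answers would give about 33%, and guessing only between coarser and finer would give 50%.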